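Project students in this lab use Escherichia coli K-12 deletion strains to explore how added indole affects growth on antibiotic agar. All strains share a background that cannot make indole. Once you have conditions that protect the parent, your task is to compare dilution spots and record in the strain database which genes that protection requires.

Titrate both indole and antibiotic before recording any gene as required.

1. Match antibiotic inhibition across strains, because sensitivities differ.
2. Test 0, 0.1, 0.25, 0.5 and 1 mM indole with and without antibiotic, because deletions can move the protective dose. Evidence comes mainly from Pseudomonas, so check nonresponders at 0.05 and, if tolerated, 2 mM.
3. Box concentrations separately, because vapour protects.
4. Compare surviving fractions with the indole-free value. Any reproducible gain excludes a strict requirement, so reserve "required within this range" for flat curves rescued by complementation.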